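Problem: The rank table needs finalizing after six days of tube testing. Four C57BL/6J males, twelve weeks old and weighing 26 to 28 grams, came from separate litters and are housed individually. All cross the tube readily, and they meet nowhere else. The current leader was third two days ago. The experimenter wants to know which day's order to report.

Likely cause: There may be no settled order yet. Crossing ranks are expected in strangers during their first week, probably because tube contests offer too little territorial interaction. Averaging the days risks labeling noise.

Remedy: Keep the males singly housed and have each intrude once into every other male's home cage. Spread these twelve encounters over about six days, at 30 to 60 minutes each under dim red light. Record time spent fleeing, avoiding, curled up or fending upright, and compute own time/(own time + opponent's time). Expect relatively defensive males to rank low. Neither attacking nor being slightly heavier is a useful predictor. Resume tube testing for at least a week, running every pairing twice daily with the order reversed.

Verification: Ranks should stay identical across at least four round robins, and pairwise winners should repeat well above the chance rate of one half.

Limits: Other laboratories have had mixed results, so measure your own reversals. Improvement could also reflect practice, which a time-matched tube-only group would help you distinguish.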